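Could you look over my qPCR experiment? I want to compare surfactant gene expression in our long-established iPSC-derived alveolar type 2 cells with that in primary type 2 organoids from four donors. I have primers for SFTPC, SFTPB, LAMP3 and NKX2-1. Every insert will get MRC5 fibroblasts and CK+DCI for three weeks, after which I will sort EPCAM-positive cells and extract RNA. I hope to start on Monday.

Give MRC5 only to the primary cells. Within a week, these fibroblasts suppress SFTPC in iPSC-derived cells and turn some into KRT17-positive transitional cells, so your qPCR would exaggerate the gap even after sorting.

Start the primary cocultures on Monday. Two weeks later, plate the faster-growing derived cells feeder-free in CK+DCI. Harvest everything around day 21 at similar confluence, and state that feeders and duration differed.

This effect has been shown in only one line, so check yours beforehand by measuring SFTPC and KRT17 after seven days with and without MRC5.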